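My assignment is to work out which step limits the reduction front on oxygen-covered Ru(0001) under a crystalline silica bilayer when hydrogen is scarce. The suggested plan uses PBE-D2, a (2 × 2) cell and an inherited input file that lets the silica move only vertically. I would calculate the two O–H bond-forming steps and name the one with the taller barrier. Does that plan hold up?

A quick answer could blame OH + H for the front speed, when roughly 0.7 eV of its barrier comes with the choice to pin the film. It would also miss hydrogen entry, which does affect the speed at low pressure. So the plan needs changing.

I'll keep the inherited setup, with x and y held at their optimized unreacted values, and add a fully relaxed counterpart. Both get nudged elastic bands for OH + H, hydrogen entry and water escape through each layer. OH formation hardly responds to pinning, so once will do.

Next I'll build two kinetic models, using the top of the entry path for hydrogen adsorption and desorption and one effective constant for water escape. In each I'll check whether water formation and escape outpace OH formation. If they do, they won't affect the front speed, despite their shifts. Scaling each step's forward and reverse constants together will show what does.

If both models give the same verdict and similar speeds, I'll present one with the barrier spread. Otherwise, I'll finish and present both pathways.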